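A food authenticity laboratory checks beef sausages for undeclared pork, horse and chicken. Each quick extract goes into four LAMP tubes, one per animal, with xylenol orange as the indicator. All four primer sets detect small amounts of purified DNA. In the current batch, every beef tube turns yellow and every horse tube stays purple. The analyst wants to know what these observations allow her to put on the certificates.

Start with what produces the signal. Incorporating nucleotides releases protons, so, approximately,

pH drop = acid released / buffering capacity.

The acid released grows with the amount of DNA made. Xylenol orange must go from about pH 8.5 to below 6.7, so yellow requires enough product to move the pH by nearly two units. A gel has no such requirement. There is therefore a range of yields in which product is detectable but the tube has not turned yellow.

Sausage extract can reduce yield or add buffering. A vigorous primer set may still cross the threshold while a slower one falls short. Thus beef cannot vouch for horse, and purified DNA cannot vouch for sausage. The procedure follows from this.

1. Because the loss depends on both primers and material, spike each meat separately into sausage known to lack it. Use replicate tenfold dilutions spanning the required reporting level, and extract normally.
2. To locate any loss, compare colour, a gel of the same reactions, and qPCR on the same extracts. Open tubes away from reaction setup. A ladder without yellow identifies a readout failure, while qPCR detection alone suggests poor amplification.
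3. Flag each animal target whose limit is worse by colour.
4. Since more time may yield more acid, try extending flagged reactions, for example from 75 to 90 minutes. Since excess indicator can hide a small change, test 0.03 to 0.12 mM on weak positives. Revalidate, including the blanks.
5. Estimate sensitivity as TP / (TP + FN), where TP and FN are the qPCR positives that colour finds and misses. Include a confidence interval, which will be wide if positives are few.

This reasoning cannot predict the size of the gap, which may be zero. Targets that match qPCR in sausage can be certified by colour. Horse is still unvalidated, so its negatives need qPCR or buffered LAMP, or else the wording "not detected by colour, unconfirmed".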